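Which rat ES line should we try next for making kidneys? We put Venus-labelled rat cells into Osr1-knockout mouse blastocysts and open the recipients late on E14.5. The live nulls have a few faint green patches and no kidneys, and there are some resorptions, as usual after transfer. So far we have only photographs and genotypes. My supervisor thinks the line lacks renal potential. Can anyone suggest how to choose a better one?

The embryos with enough rat cells to make kidneys are also those that die early. Rescue takes roughly 30–40% rat cells in the tail, and such embryos apparently do not last beyond E14.5. Your faint survivors therefore say little about the line.

Repeat with the same cells and harvest at E13.5. Note viability, genotype and kidney number for each embryo, and measure Venus-positive cells in dissociated tail by flow cytometry. Plot kidney number against that percentage by genotype. The lowest null with kidneys and the highest without bracket your threshold. On each side, report the fraction of live null chimeras that have kidneys. If none reaches about 30–40%, you have not yet tested the line.

For more mature tissue, keep rudiments on filters in DMEM with 10% serum for five to seven days and stain for WT1, PAX2 and LTL. Confirm their origin by species-specific RT-qPCR.

These cutoffs come from limited evidence, so let your own plot and viability records refine them.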